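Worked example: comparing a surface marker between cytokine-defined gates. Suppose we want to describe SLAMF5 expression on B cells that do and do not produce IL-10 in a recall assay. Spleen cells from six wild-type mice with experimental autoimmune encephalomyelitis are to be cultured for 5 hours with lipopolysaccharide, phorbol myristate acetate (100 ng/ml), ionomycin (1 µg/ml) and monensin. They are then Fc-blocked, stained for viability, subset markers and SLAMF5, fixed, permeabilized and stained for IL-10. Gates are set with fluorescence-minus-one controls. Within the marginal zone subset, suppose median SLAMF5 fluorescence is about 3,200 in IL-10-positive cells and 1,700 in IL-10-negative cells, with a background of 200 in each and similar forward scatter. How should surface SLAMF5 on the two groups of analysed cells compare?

I start with what five hours of stimulation does besides revealing IL-10. Lipopolysaccharide, phorbol ester and ionomycin could raise SLAMF5, perhaps most in the cells that also make IL-10, while monensin could restrict delivery of new protein to the surface. These effects might be appreciable, and they would matter if I were inferring expression in the mouse before culture. But I am asked about the cells as analysed. Any SLAMF5 gained or lost in culture is part of their real surface phenotype, so this does not undermine the comparison.

Next I wonder whether fixation and permeabilization could let me count internal SLAMF5 trapped by monensin. The antibody goes on while the cells are intact, and dead cells are excluded, so with ordinary washing it should report the surface pool. Fixation may dim the fluorophore, but both groups share a tube, and I see no reason for it to halve the signal in only one.

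Finally, I consider whether the IL-10-positive cells are simply brighter for other reasons, such as size, autofluorescence or spillover from the IL-10 stain. Forward scatter is similar, and the fluorescence-minus-one background is 200 in both gates, which argues directly against those explanations. That control does not measure nonspecific antibody binding, but Fc receptors are blocked and I am comparing within one subset. An extra 1,500 units from stickiness alone seems unlikely.

Subtracting background gives me 3,000 against 1,500. I therefore expect the IL-10-positive marginal zone B cells to carry about twice as much surface SLAMF5 per cell as the IL-10-negative ones at the end of this stimulation. I would calculate that ratio within each of the six mice and describe it as a property of the stimulated cells.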